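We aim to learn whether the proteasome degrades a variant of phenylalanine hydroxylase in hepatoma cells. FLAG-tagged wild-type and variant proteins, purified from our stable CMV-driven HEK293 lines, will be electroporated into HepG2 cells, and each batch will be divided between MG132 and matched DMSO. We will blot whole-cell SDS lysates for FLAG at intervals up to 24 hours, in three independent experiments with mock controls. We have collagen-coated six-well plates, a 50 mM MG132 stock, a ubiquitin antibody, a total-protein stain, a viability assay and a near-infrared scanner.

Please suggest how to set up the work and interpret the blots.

Delivering purified protein is a useful feature of this design. MG132 can raise expression from a CMV promoter, but that promoter stays behind in the HEK293 cells, so new synthesis cannot explain a stronger FLAG band and cycloheximide is unnecessary. Splitting each electroporated batch also matches delivery between treatments, and whole-cell SDS lysis should recover most aggregated protein that a mild lysis would lose.

The main risk is that the blot cannot tell you where the protein was. Some may stick to the cell surface or collagen, or enter endosomes and be digested in lysosomes, and a misfolded variant could be especially prone to this. Because MG132 also inhibits cathepsins and calpains, you could see faster variant loss and convincing rescue without any proteasome involvement. Accumulating ubiquitin conjugates would confirm that the drug worked, but would not identify which protease removed your protein. I cannot say how large this route will be, and mock cells given no protein would not reveal it.

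Toxicity and growth are more manageable. Your viability assay will flag unreliable late points, and loading equal fractions of each well avoids mistaking dilution by cell growth for degradation, with the total-protein stain exposing cell loss.

I would wash the cells after electroporation, split them into 10 µM MG132 or 0.02% DMSO, and collect at 0, 2, 4, 8 and 24 hours, including unattached cells at early times. Quantify full-length FLAG within the scanner's linear range, relative to each batch's starting value, and compare decay rates across the three experiments. Add cells exposed to protein without a pulse, and an arm with a more selective inhibitor, such as 1 µM epoxomicin. Pulse-dependent signal whose loss is slowed by both drugs supports proteasomal degradation, with faster loss than wild type indicating that the variant is preferentially targeted. Rescue by MG132 alone points toward another protease.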